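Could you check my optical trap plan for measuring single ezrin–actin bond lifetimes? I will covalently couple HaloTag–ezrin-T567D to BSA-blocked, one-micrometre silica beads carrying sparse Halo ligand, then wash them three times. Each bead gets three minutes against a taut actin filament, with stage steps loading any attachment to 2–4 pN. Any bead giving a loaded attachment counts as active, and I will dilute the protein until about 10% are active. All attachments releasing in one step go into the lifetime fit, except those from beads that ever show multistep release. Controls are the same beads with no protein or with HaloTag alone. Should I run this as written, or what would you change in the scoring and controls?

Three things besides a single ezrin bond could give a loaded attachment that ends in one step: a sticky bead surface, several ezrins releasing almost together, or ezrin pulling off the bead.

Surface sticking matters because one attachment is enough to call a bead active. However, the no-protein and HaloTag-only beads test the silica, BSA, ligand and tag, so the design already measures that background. When the stage steps, the same force passes through the actin bond and through whatever holds ezrin to the bead, and the trace ends when either gives way. A Halo linkage will hold at 2–4 pN. Ezrin that has merely adsorbed to the BSA may not, and its departure would also be one step. Your controls contain no ezrin, so they cannot measure this second kind of background. However, a molecule pulled off cannot bind again, whereas a coupled one can. Requiring repetition separates them, at the cost of a few genuine but poorly accessible molecules. How much adsorbed protein survives your washes can only be found by testing.

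Several ezrins releasing together is already reasonably addressed. At 10% activity, random loading puts multiple molecules on about 5% of active beads, and repeated events give clusters more chances to show multistep release.

Change the scoring so that only repeatedly binding beads count as active or supply lifetimes, still leaving multistep beads out of the fit. Add one control for the risk of loosely held ezrin: ligand-free beads incubated with the full fusion, which should almost never bind repeatedly.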